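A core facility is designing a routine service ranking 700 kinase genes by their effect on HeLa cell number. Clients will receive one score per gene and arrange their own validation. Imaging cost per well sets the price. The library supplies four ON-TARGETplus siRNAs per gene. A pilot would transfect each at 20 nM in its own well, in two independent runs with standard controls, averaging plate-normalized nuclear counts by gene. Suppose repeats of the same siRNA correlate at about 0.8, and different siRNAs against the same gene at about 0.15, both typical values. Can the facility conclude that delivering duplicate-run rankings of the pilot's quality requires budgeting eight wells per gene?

The eight wells buy two things: averaging over four siRNA sequences and averaging over measurement noise. With single-well variance set to one, the correlations imply that about 0.15 is shared by siRNAs against the same gene, 0.65 is reproducible but sequence-specific, and 0.20 is noise. The largest term reflects seed-mediated off-target effects and unequal knockdown, and repetition cannot reduce it.

For four siRNAs in duplicate, the gene's share of the variance in the mean is 0.15/(0.15 + 0.65/4 + 0.20/8), or 0.44. The score therefore correlates with the underlying gene effect at about 0.67. Economizing with two siRNAs in duplicate lowers this to 0.53, so all four sequences are worth keeping.

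They need not occupy separate wells, however. Separate wells let a screener see whether independent reagents agree, but these clients receive one score and do their own validation. The averaging could instead happen in the transfection, with four siRNAs pooled at 5 nM each. If a pool behaves like the mean of its members, duplicate runs give 0.15/(0.15 + 0.65/4 + 0.20/2), or 0.36. That is a correlation of about 0.60 for a quarter of the imaging, rising to 0.64 with two pooled wells per run.

Simple averaging is an assumption. A toxic sequence could dominate a pool, making it worse. Conversely, potent siRNAs often retain most of their knockdown at 5 nM, so a pool may silence better than its average member. An increase of about 20% in gene-effect amplitude would close the gap between two wells and eight, though results differ between labs on whether pools match separately screened siRNAs. A pilot containing only individual siRNAs cannot distinguish these outcomes.

The facility therefore cannot conclude that eight wells are required, and budgeting that way risks up to fourfold higher cost for little gain. The pilot should include the pools in duplicate, with both formats judged on recovery of independently known HeLa fitness genes before the price is set.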